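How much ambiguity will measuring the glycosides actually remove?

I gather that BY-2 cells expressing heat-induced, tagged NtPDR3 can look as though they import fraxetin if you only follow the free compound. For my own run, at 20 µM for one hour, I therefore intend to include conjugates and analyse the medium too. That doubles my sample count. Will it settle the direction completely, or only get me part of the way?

It removes the error that reverses the answer, and leaves export as the best bet rather than a certainty.

Controls convert more than half the fraxetin to glycosides in that hour. Expect the expressing cells to hold around a fifth as much glycoside, with most of the difference turning up free in the medium. Counting those pools exposes an overall loss from the cells even when their free fraxetin rises. Use cellular moles divided by cellular plus medium moles, and compare the recovered total with the dose to catch uneven losses.

What remains is that glycosylation itself traps fraxetin, so a line that conjugates less would also retain less. Nor will you learn which form crosses the membrane, or why the free pool rises.

Reduced coumarin secretion from silenced, iron-starved plants is workable independent evidence of direction. Without that, try comparing conjugation and hydrolysis in lysates. Matching activities support export without proving it, as compartments are lost, while differing activities call for an inactive transporter or vesicles.

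Run the extra samples, and describe lower retention as likely export until it is independently confirmed.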